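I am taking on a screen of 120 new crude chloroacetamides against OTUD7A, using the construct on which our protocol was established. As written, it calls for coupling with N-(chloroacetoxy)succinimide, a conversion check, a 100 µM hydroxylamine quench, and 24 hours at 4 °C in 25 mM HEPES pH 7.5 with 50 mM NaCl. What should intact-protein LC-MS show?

New amines might couple badly, but the conversion check covers that. I do notice that a reagent from the synthesis stays in the sample, and leftovers of that sort can smother a later signal. Hydroxylamine does this to OTUD7B and ZRANB1, probably by destabilising them, so they are screened unquenched. With OTUD7B such a close homologue, I might expect trouble.

The loss needs a susceptible protein, though, and OTUD7A tolerates this quench. I am not borrowing that from a relative, since the construct, buffer and concentration are the very ones the protocol was built on.

I expect readable protein peaks, with shifted masses wherever a fragment reacts. I'll quench an aliquot just before use, dilute to 50 µM with 0.5–1 µM protein, and call and confirm single-adduct hits as usual.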